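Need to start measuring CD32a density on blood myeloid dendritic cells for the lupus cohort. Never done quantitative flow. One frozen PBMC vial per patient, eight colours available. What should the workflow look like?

Use saturating IV.3-PE, ideally a 1:1 conjugate, with Quantibrite PE beads to convert fluorescence into antibodies bound per cell. Fill the other channels with viability, CD3/CD19/CD56, CD14, HLA-DR, CD11c, CD1c and CD141. Titrate and rehearse on frozen healthy PBMCs first.

Thaw with DNase, wash, and add Human TruStain FcX. Saturating IV.3 can also bind these cells' CD32b, so pre-block every sample with unlabelled aglycosylated 2B6 (10 µg/mL, 15 minutes on ice, left in). Both blocks' effects can vary, so rehearse with and without each: B cells should end up near background, with monocytes unchanged.

Stain 1 to 2 million cells for 30 minutes at 4 °C. Gate live, lineage-negative, CD14-negative, HLA-DR-positive, CD11c-positive singlets, aiming for 1,000 CD1c cells. CD141 cells may be too scarce.

Run beads at identical settings, convert medians and subtract the PE FMO. Mix patients and controls in every batch, alongside an aliquot from one reference donor.

Record steroid dose and disease activity, and remember that lupus immune complexes can occupy or internalise CD32a, lowering the reading.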